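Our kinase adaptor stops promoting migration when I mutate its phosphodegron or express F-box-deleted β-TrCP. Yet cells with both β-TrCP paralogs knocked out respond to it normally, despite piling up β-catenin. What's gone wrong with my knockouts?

Probably nothing. The β-catenin buildup suggests the knockouts work, and my best bet is that the adaptor needs its phosphodegron but not β-TrCP. F-box-deleted β-TrCP still binds that motif and can mask it, so both it and your mutation could be blocking another partner, or another ligase, that uses the same phosphosites.

That may not hold for your adaptor, so compare wild type and mutant in the knockouts, with and without β-TrCP added back. If wild type still outperforms the mutant without β-TrCP, the motif has another job. If it does so only after add-back, the motif works through β-TrCP.

The next possibility is residual β-TrCP from an in-frame allele or skipped exon, enough to handle the adaptor but not β-catenin. Less likely, the cells adapted during selection.

To test masking, express F-box-deleted β-TrCP in the knockouts, alongside a version that cannot bind substrate (R474A in β-TrCP1) at matched levels. If only the binding version blocks the adaptor's effect, masking is likely, provided the cells are true nulls. Check that in parallel by sequencing both loci and running a cycloheximide chase over about eight hours. A stabilised adaptor that still drives migration doesn't need degrading. Continued degron-dependent turnover suggests residual β-TrCP or another ligase, and 1 µM MLN4924 will show whether a cullin is involved.

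If that is ambiguous, deplete both paralogs by siRNA in parental cells and assay at 48 to 72 hours. This sidesteps adaptation, though surviving activity could reflect leftover β-TrCP. If the adaptor still works, and needs its motif in verified knockouts, compare wild-type and mutant pulldowns by mass spectrometry, with phosphatase inhibitors, to look for another partner.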